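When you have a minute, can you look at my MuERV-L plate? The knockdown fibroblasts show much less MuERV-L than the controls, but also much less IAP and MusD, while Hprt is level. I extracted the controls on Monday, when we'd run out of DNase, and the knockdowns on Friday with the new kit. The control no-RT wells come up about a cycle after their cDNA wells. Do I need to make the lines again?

No, keep the lines. This looks like genomic DNA in Monday's control RNA. A no-RT well only one cycle behind its cDNA well means roughly half the signal comes from DNA, assuming matched input. MuERV-L, IAP and MusD all have many genomic copies, so a little DNA inflates all three, while Hprt is single copy and often assayed across an intron. The DNase-treated knockdowns then look lower for every repeat.

Treat the remaining RNA from both groups with DNase side by side, remove or inactivate the enzyme, and make fresh cDNA from equal amounts. Run no-RT wells for every sample and repeat assay. You want them at least five cycles behind the cDNA, which is about 3% contamination, and ideally nearer ten. Repeats sometimes need a second digestion. For the numbers you'll report, harvest both groups together and extract with the same kit.

If IAP and MusD level out while MuERV-L stays down, your knockdown is fine, though probably smaller than it looks now. A one-cycle gap explains only about a twofold difference, so anything left in IAP and MusD could reflect the different extractions, which the matched harvest will settle. I'd only consider remaking the lines if MuERV-L shows no reduction in that clean comparison.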